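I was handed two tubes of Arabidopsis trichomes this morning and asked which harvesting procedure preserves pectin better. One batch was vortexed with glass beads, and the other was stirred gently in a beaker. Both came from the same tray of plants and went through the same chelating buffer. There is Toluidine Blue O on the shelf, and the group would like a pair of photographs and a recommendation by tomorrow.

A rushed pair of photographs would wrongly favor the beads. Vortexed trichomes turn pinkish purple in five minutes, whereas stirred ones should get about an hour. I would probably be photographing how easily dye gets through battered walls.

So I'll put both batches in 0.01% dye, shut them in a drawer for sixty minutes, and then take pictures. I'll look again at two hours to make sure the positive counts have settled. I won't suggest pectin loss unless a batch stays pale that long and is weak with Ruthenium Red too.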